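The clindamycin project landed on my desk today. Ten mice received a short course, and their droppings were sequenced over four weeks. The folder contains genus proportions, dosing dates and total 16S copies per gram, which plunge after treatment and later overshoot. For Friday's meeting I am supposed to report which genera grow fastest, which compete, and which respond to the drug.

A rushed log-ratio Lotka-Volterra analysis would present the growth rates confidently and apologize for the interactions, since load multiplies only the interaction term. That puts the caution in the wrong place. Under large load swings, growth can stop agreeing with an absolute fit altogether, while interactions agree reasonably and drug effects agree most closely.

My first calculation is therefore var(total/mean total). If it approaches or exceeds 1, I won't interpret relative growth.

Support for that cutoff is limited, so I'll also fit both ways. After smoothing zeros and choosing a steady, always-present reference genus, I'll regress log-ratio changes per day on prior proportions and dosing. Then I'll multiply proportions by scaled totals and regress log-abundance changes per day on prior abundances and dosing. Both get ridge penalties, tuned per parameter class on held-out mice. Subtracting the reference's absolute coefficients lets me correlate each class across fits.

Friday's slides will lead with strong drug responses, followed by interactions, all labeled as differences from the reference.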